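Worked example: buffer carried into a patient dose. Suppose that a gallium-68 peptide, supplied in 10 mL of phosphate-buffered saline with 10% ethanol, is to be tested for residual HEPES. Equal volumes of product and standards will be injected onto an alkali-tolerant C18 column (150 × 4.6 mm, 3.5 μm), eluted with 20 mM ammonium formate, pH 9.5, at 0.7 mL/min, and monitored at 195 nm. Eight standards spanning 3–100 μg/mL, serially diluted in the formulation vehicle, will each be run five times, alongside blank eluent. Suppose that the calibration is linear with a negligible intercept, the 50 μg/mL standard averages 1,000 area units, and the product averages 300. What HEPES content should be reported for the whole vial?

The HEPES left after synthesis and purification is dissolved throughout the 10 mL of product. It is highly water-soluble, nonvolatile and stable, so little should be lost to the vial or degraded before injection. Gallium and its zinc decay product are present in amounts far too small to sequester a meaningful fraction. On the column, HEPES is weakly retained and should elute completely, while the more hydrophobic peptide is held back.

Injecting salt and 10% ethanol into an aqueous eluent could shift or broaden such an early peak. However, the standards contain the same vehicle and are injected in the same volume, so they experience the same distortion. A change in shape also largely preserves area. Bias would require a substantial difference between the product and its own vehicle, and none is indicated.

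At the detector, chloride absorbs at 195 nm and elutes near the solvent front, so vehicle signal could be counted as HEPES. An eluent blank would not reveal this. The calibration would, however, because dilution in vehicle keeps that contribution constant across the standards, producing a positive intercept. The negligible intercept shows that it cannot account for an appreciable share of the product's 300 units.

The response is therefore 1,000 divided by 50, or 20 area units per μg/mL. The product contains 300 divided by 20, or 15 μg/mL, comfortably within the calibrated range. With no dilution to correct for, the content to report is 150 μg of HEPES per 10 mL vial.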